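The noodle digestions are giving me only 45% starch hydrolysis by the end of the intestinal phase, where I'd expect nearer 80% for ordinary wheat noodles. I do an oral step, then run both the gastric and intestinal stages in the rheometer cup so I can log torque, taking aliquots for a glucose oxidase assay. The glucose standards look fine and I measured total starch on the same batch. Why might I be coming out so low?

My best bet is that the assay is missing most of your digested starch. Pancreatic amylase produces mainly maltose, maltotriose and limit dextrins, while glucose oxidase sees only free glucose, so the standards can look perfect. Unless you already do this, treat the aliquot supernatant with excess amyloglucosidase (about 30 U/mL in pH 4.5 acetate buffer, 30 minutes at 50 °C) before assaying. Remove the solids first, or you will also convert undigested starch. Try it on any retained aliquots, alongside a maltose standard, which should give nearly complete recovery.

If that step is already included, suspect poor breakdown in the cup. Noodle pieces can clump or settle beneath the rotor, leaving enzyme to work only on their surfaces. Tip the final contents through a sieve and look for firm cores. Mince to about 2 mm, disperse the bolus in gastric fluid before loading, and use a vane or paddle fast enough to keep it moving. If a lump just rides round with the paddle, three thin vertical wall baffles may help by giving it something to break against, though they alter the calibration and cause brief torque spikes.

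Next comes weak amylase activity. Check that the pH reaches 7 and stays near it, since noodles carry acid over from the gastric stage. Make pancreatin fresh and assay its amylase, because dosing by trypsin activity doesn't guarantee enough.

Check the arithmetic too. Multiply glucose by 0.9, put total starch and sample mass on the same moisture basis, and allow for every dilution and withdrawn aliquot. Missing the twofold intestinal dilution would by itself turn 90% into 45%.

To separate the experimental causes in one afternoon, digest noodles in the cup and in a well-shaken tube, with freshly gelatinised wheat starch in another tube, and assay everything with and without amyloglucosidase. A jump with amyloglucosidase identifies the assay, a tube beating the cup identifies mixing, and a starch control that stays low points to enzymes, pH or calculation. If only the cup falls short and you can't improve it, take hydrolysis from parallel tubes and keep the rheometer for torque.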